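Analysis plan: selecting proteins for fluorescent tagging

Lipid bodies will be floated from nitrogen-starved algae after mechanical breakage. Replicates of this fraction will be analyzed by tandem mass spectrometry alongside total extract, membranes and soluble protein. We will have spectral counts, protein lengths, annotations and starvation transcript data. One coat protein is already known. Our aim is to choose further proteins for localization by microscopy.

Abundance in the lipid body fraction will determine testing order. The known coat protein's enrichment will serve neither as a threshold nor as grounds for rejecting the preparation, because a true resident can appear unenriched against every control. Contaminants may dilute it while shed coat enters the other fractions. We will accept the preparation if staining shows intact droplets and that protein is abundant.

Proteins must have at least two peptides and appear in every lipid body replicate. We will divide counts by length, scale these quotients to sum to one per sample, and average replicates. Ratios to each control will be calculated separately, with absences flagged.

Top-10% abundance will suffice for admission. So will exclusive detection, enrichment above tenfold against any control, induction above fivefold, or lipid-related homology. After removing obvious contaminants, we will test from the most abundant downward. Enrichment against all controls will break near ties, but a few abundant, unenriched proteins will be included. Neither induction nor predicted anchors will override rank.

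Because this ranking has limited support, cutoffs are provisional, and every fusion will be checked against a neutral lipid stain.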